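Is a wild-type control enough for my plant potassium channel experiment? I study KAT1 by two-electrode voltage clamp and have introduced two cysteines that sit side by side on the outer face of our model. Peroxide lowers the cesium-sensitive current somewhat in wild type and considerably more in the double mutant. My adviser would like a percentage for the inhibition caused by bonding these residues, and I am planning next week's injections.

**Accepted answer:** Inject both single mutants as well, and try a gentler oxidant. A lone engineered thiol can make a channel strongly sensitive to peroxide, possibly by oxidizing to a state DTT cannot rescue. Comparing only with wild type would count that damage as bonding.

Start with 10 mM DTT alone for two to five minutes to check for existing bonds. Next, perfuse fresh cells with 1 µM copper sulfate for about 40 seconds, wash, and give 10 mM DTT for a minute. A link should alter only the double mutant, hold through the wash and reverse in DTT. These conditions are not broadly validated, so confirm that wild-type KAT1 tolerates them before running the other three constructs.

On separate cells of every construct, use 0.045% peroxide for three minutes, wash for one and reduce for two. Excess loss in a single mutant that fails to recover exposes the side reaction.

Take your percentage from the treatment with the quietest controls. Writing R for current after divided by current before, calculate R_expected = R_single1 × R_single2 / R_wildtype, then 100 × (1 − R_double / R_expected). Call the copper product a link, since DTT reversal cannot distinguish a disulfide from a metal bridge.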